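Ten micrometres is about as thick as you can cut fixed liver if you want the enzyme MboI to digest its DNA. In thicker slices it works poorly, although a smaller nuclease does well, possibly because MboI diffuses less easily through crosslinked tissue. The cutting sites are all there. Apparent resistance, then, may tell you only that the agent never arrived.

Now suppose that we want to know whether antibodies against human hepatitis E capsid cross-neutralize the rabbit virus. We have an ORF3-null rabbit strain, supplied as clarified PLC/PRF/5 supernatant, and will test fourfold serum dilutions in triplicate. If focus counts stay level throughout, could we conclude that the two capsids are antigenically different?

Once again we would be inferring resistance without showing contact. The antibody corresponds to MboI, the capsid to the DNA, and any membrane around the particle to the tissue. Blocked access would lower the titre, and we might announce a serotype that doesn't exist.

Doesn't the knockout remove the membrane? With genotype 3c it does not: these cells release near wild-type amounts of ORF3-null virus, enveloped and shielded. For the rabbit strain that is a suspicion, so we check.

We cannot slice a virion thinner, but we can dissolve its envelope. Give one aliquot the wild-type treatment, 1% sodium deoxycholate for 2 hours at 37°C followed by ultrafiltration, and mock-treat another. Retitrate both, and include serum against the rabbit strain's own capsid. If an envelope was present, treatment should increase particle density on iodixanol and reveal neutralization by that serum. Only with this control working should you interpret a failure to cross-neutralize.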